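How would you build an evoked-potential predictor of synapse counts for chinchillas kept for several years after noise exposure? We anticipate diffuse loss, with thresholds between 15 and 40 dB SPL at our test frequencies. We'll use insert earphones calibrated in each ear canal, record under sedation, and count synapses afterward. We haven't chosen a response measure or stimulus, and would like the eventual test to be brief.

Best answer: Lingering temporary threshold shift is the familiar concern after noise, but it will have resolved years before you record.

Your subjects will still differ in sensitivity, and a brief test encourages you to handle that with one stimulus far above everyone's threshold. Such a stimulus can make damaged and healthy systems harder to tell apart, possibly because it calls on reserves that a modest one leaves silent.

Here, a loud tone could draw in fibers from distant cochlear places. Brainstem response wave 1 would then look less informative than it can be, and an envelope following response (EFR) might seem indispensable.

Whatever the mechanism, mice with diffuse loss show this penalty. Wave 1 amplitude at 60 dB SPL is a better predictor than amplitude at 80 or growth slopes, despite unequal outer hair cell damage, and is roughly as good as the best EFR. Whether chinchillas follow suit needs checking.

Start with wave 1 at 60, confirming that you can resolve it in the poorest ears, and include 70 and 80 during calibration. Fit each against frequency-matched counts, select the level within training folds, and assess root-mean-square error on withheld animals. Then shorten the routine test to the level that predicts best.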